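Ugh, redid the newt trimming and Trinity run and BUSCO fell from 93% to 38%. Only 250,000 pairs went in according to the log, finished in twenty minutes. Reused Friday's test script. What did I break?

Friday's script is almost certainly still subsampling, or pointing at the test files. Exactly 250,000 pairs is what head -n 1000000 gives, and so few reads would explain both the short run and the BUSCO drop.

Check the input count in the trimming log. If it is 250,000, look for test paths, head or seqtk sample upstream. If it is the full count, look for fastp's --reads_to_process or a subsampling step before Trinity, and check which files Trinity was given.

Remove the limit, restore full memory and time allowances, and rerun into fresh directories so Trinity doesn't resume from old checkpoints. Confirm that millions of pairs survive trimming before assembling. Copy your 93% assembly somewhere safe first, and make sure the script hasn't written subsets over your raw reads.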